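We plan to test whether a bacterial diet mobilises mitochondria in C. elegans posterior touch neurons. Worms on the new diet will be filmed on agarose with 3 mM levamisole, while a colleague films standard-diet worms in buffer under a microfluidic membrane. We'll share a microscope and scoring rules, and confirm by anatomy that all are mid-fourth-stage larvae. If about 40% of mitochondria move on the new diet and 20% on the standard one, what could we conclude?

Most people would ask whether the diet changes developmental rate, but staging by anatomy means that you will compare like stages. My concern is that a substance used to obtain the measurement is acting on the living specimen. Its effects can easily be credited to the treatment being tested. In endothelial cells, a labelling antibody combined with an actin-disrupting drug makes secretory granules fuse with one another far more often, probably because trapped cargo stalls membrane retrieval, and the drug alone gets the credit.

Your diet could collect the credit due to levamisole, since only the new-diet worms receive it. You could conclude nothing about food from that result.

At 3 mM, levamisole by itself roughly doubles the moving fraction in these neurons, which is your entire supposed effect. It also lowers anterograde speed by about a quarter, so the diet would seem to recruit mitochondria while slowing them. Moving your drugged worms into the device won't help, because the doubling persists there. Film both diets under the membrane without drug, at equal pressure, starting with about fifteen animals each, and compare per-animal fractions. If you must use levamisole, give both groups the same dose for the same time, and confirm any dietary effect without it.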